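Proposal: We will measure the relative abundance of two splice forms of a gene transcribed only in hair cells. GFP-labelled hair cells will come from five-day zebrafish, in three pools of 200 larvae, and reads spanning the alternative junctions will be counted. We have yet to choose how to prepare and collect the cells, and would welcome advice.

Review: The simplest route picks rare cells from entire animals by fluorescence alone, and such a criterion can admit strangers whose RNA is then ascribed to the target. In marker searches against whole-larva RNA, pancreatic enzymes can thus eclipse stress genes and push genuine markers far down, probably because digestive cells pass both gating and microscopy.

Those cells may well enter this sample. To mislead you, however, they must contribute to the quantity measured, and both splice forms come only from hair cells. Pancreatic RNA would dilute them equally and leave their ratio unchanged. Dissociate whole larvae, sort with an ordinary GFP-versus-PE gate, and count the junction reads. No dissection or second label is needed.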